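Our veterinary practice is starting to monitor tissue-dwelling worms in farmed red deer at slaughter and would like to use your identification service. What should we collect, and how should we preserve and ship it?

Please collect nodules from both the inside of the hide and the carcass surface at skinning, before trimming, because Onchocerca jakutensis nodules come away with the hide while O. flexuosa tends to stay in the fascia of the back muscles. Search the back from shoulder blades to sacrum, flanks, rump and outer thighs, and cut nodules out whole, ideally up to five per site. Some Onchocerca species form no nodules, so include skin and connective tissue from the carpal and hock joints and brisket. Keep any loose worms from the abdomen or between muscles too. Twenty to thirty animals per herd is a reasonable start, including older ones.

Put each specimen in its own screw-cap tube with ten volumes of 95% ethanol, slitting nodules thicker than a centimetre, and replace the ethanol after a day. Spare intact worms are best in 70% for morphology. Avoid formalin, which damages DNA, and change blades between animals. If you have no ethanol, freeze at minus 20 °C.

Label in pencil with the animal number, body site and whether it came from hide or carcass. Enclose a list giving farm, date, age, sex and recent worming, including animals in which you found nothing.

Ship preserved samples at room temperature, in a sealed bag with absorbent material inside a rigid box. Ethanol is regulated as flammable, so check your courier's limits first. Fresh or frozen material should travel overnight on ice packs early in the week, and please tell us before sending it.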